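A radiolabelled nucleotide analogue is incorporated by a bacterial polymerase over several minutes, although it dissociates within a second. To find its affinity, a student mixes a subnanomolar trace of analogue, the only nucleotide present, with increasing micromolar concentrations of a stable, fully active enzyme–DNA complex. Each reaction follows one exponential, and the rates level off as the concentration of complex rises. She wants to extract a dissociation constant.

Let C be the concentration of complex. Rapid release equilibrates binding, so the bound fraction of analogue is C/(Kd + C). Multiplying by the incorporation rate constant gives kobs = kmax·C/(Kd + C).

Such reasoning can fail when abundant nucleotide is titrated, because a second molecule may bind weakly and accelerate chemistry, pushing the midpoint above Kd. Here, complexes vastly outnumber analogue molecules, so double occupancy is negligible throughout. Thus kmax remains constant. She should fit the ordinary hyperbola and report its midpoint as the net Kd.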